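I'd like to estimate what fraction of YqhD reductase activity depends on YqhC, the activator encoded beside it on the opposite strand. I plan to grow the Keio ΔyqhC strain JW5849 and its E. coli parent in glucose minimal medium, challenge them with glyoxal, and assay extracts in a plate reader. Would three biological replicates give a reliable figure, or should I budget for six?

Before counting cultures, notice that your whole estimate rests on one mutant standing for one lost function. Mutations often cost a cell more than was intended, and the combined damage then inflates the role of whatever you meant to study. Yeast offers an example. Deleting the adhesin gene FLO11 makes colonies smooth, but also shifts many genes, possibly through feedback, so smoothness seems far more influential than it does in another equally smooth mutant.

With your genes side by side, the place to look for additional damage is the DNA itself. JW5849 is in fact known to lack the beginning of yqhD. Dependence could look complete even if it were zero, and six replicates would only put tighter error bars on that mistake.

Spend the time on strains first. Map the replaced interval from the construction primers, then make a smaller deletion within yqhC that leaves the intergenic DNA intact, and sequence its junctions. Run that strain, the parent and a yqhD knockout together. Provided that other reductases contribute equally in all three, your fraction is (parent − new knockout) / (parent − yqhD knockout). Start with three cultures of each, and let their scatter decide whether you need six.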